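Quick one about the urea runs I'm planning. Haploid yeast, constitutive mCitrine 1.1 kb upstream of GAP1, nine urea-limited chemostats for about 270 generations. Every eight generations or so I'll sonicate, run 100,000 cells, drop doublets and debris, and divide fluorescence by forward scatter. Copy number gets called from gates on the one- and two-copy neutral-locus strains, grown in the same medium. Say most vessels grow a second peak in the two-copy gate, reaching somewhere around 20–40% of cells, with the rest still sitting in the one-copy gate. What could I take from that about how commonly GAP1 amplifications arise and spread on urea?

The signal starts as a reporter gene, becomes protein, is divided by a proxy for cell size, and ends as a gated fraction. At the DNA step, the reporter could be copied while GAP1 is left behind. That requires a breakpoint within the few kilobases spanning the gap and the gene, whereas yeast amplifications commonly cover much longer segments. It could explain an occasional clone, but hardly most vessels.

At the protein step, fluorescence could double because the whole genome has doubled, and diploids do often arise in evolving haploid cultures. However, diploids also have nearly twice the volume, so dividing by forward scatter removes much of their extra signal. Scatter is not exactly proportional to volume, and a shoulder or intermediate peak is plausible, but a separate peak matching the haploid two-copy control would require nearly doubled fluorescence with little increase in scatter. Cells that remain stuck together likewise add scatter along with fluorescence, and most are removed by sonication and doublet gating.

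At the gating step, growth on urea could change reporter expression or cell size. The controls share that medium, though, and a general physiological shift would move the whole population. Here the majority stays in the one-copy gate, providing an internal standard while a second population grows beside it.

The result would therefore support the reading that amplifications of the GAP1 locus arise repeatedly on urea and spread to roughly 20–40% in most vessels, without sweeping during the run. Such frequencies in large populations imply selection on the carrier lineages. They do not give a formation rate or count independent events, and they do not establish that GAP1 itself is the beneficial gene, since urea enters mainly through Dur3 and neighbouring genes or linked mutations could contribute. Sequencing a few sorted clones would show what the amplified segments contain.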